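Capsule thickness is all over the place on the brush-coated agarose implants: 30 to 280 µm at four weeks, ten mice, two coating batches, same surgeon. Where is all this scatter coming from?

My first bet is uneven, overgrown or damaged coating, with sectioning adding to the spread. A ninefold range is more than I'd expect from the mice alone. Before making anything new, plot thickness by batch, mouse and position around each implant, because the pattern separates the main causes.

1. The coating varies. Separation by batch suggests different grafting, while thick, cellular patches on one implant suggest bare or torn areas. Image retained pieces by confocal microscopy with a stain or label for the brush, before and after mock implantation. Tighten deoxygenation and reaction timing if batches differ, and deliver through a wide cannula or on a spatula if handling damages them. The worse batch could also have too much graft, since a micrometre-thick brush can provoke more fibrosis than bare gel, probably by roughening it. That's uncertain for your system, so compare both batches with bare agarose by optical profilometry. If the worse one is much rougher, remake it with shorter chains, using about one free initiator per ten monomers for ATRP.

2. The measurement varies. Oblique or off-centre cuts inflate thickness, and agarose often shrinks or falls out during processing, obscuring the boundary. Suspect this if thickness changes markedly between section levels. Recut through the centre and measure only dense collagen on trichrome, blinded, at eight or more fixed positions, taking one median per mouse.

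3. Some implants carried endotoxin or bacteria. Look for uniformly thick capsules rich in neutrophils, clustering by batch or surgery day. Run LAL on retained implants and the agarose stock, and Gram stain the worst sections. If positive, switch to low-endotoxin materials and depyrogenated glassware, since autoclaving won't reliably remove endotoxin.

4. The implant site differs. Thickening at edges, near the incision or consistently on one face points to movement and local tissue. Round the edges, standardise the pocket away from the wound, and score skin and muscle faces separately. Check cage records too, as fighting can inflame subcutaneous sites.

I'd start by rereading the three thickest and three thinnest cases blind, which takes an afternoon. If nothing sorts out, repeat with one verified batch and a coated and an uncoated implant in each mouse, alternating sides. Similar scatter in both would implicate the site, animal or agarose, while scatter only in the coated ones would implicate the coating.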